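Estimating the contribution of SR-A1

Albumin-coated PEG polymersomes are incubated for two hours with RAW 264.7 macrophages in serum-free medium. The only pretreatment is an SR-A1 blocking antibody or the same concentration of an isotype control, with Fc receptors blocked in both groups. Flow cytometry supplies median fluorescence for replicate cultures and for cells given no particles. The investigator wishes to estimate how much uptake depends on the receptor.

A direct comparison is appropriate. Difficulty arises when saturating fucoidan is the blocker, because it can enhance polymersome uptake in these cells and must then be judged against its effect on protein-free particles. These cultures received an antibody and no fucoidan, so that adjustment is unnecessary. After subtracting cell-only background, calculate fractional inhibition as 1 − (antibody median / isotype median) for each replicate. A reproducible reduction supports a role for SR-A1, with the usual qualification that incomplete blocking will understate its contribution.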